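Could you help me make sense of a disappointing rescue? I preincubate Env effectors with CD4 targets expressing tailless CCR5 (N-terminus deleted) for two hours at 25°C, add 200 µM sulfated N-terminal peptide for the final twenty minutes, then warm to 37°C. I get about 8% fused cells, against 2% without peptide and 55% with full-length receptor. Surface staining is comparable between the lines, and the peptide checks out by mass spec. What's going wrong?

My best bet is that the peptide arrives too late. It binds quickly, but Env's subsequent engagement of tailless CCR5 appears to take hours and to need bound peptide. Your targets spend most of the preincubation without a working coreceptor, so they miss the head start, and at 37°C Env probably inactivates before assembly finishes. Add the peptide when you mix the cells and keep it at 200 µM throughout, including in any warm medium you add.

Make the two-hour hold as warm as you can without fusion, probably about 27°C for tailless CCR5 with peptide. Full-length CCR5 needs its own hold, nearer 18°C. Check each arrest by adding a saturating gp41 fusion inhibitor to control wells just before warming, which should leave essentially no fusion.

The benefit depends on the Env, so compare peptide added at mixing, for the last twenty minutes, and at warming, alongside cells taken straight to 37°C with peptide. Give each schedule a no-peptide control, and score after 30, 60 and 120 minutes at 37°C. Better rescue with early addition points to assembly time, so vary the hold length until rescue plateaus. A late catch-up means you were simply scoring too soon. If skipping the preincubation works best, shorten or drop it.

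The next possibility is that you're near the limit for this Env and receptor density. A free peptide lacks the high local concentration of a tethered tail, so rescue may stay partial, and your fourfold increase suggests it is working. Titrate 50, 100, 200 and 400 µM with continuous exposure, including full-length targets at the top dose to reveal inhibition or toxicity. A curve that is still rising suggests occupancy is limiting. A low plateau calls for sorting higher-expressing targets, since a CCR5 level that is ample for the intact receptor can be marginal here.

Less likely, you have less active peptide than you think. Mass spec confirms identity, but salts and water can inflate the weight, and partial desulfation is hard to quantify that way. Check HPLC purity and net peptide content, and keep frozen aliquots buffered near neutral pH, because acid removes the sulfates.

If rescue stays low, try another R5 Env or two, since strains differ considerably in how well they tolerate losing the N-terminus.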